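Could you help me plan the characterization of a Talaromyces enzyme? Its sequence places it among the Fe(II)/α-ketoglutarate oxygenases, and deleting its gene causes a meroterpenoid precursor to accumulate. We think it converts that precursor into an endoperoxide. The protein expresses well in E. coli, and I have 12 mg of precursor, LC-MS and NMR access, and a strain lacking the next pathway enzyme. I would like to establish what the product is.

The most important choice is to leave iron out of your main reaction. The customary supplement far exceeds what the protein binds, and the surplus, kept reduced by ascorbate, can rearrange an endoperoxide. The isomer has the predicted mass and may give perfectly good NMR spectra.

1. Purify the protein without chelators so that it keeps its own metal.
2. Combine about 10 µM enzyme, 250 µM precursor, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5. Incubate at 30 °C for 2.5 hours, taking earlier samples too.
3. Prepare a matching tube with 100 µM FeSO₄, purely for comparison.
4. Include one control with 1 mM EDTA and one without α-ketoglutarate. Turnover without a supplement does not prove metal independence, and tightly held iron may resist EDTA.
5. Stop the reactions without acid, which can also cause rearrangement. Adding EDTA at this point cannot reverse earlier damage.
6. Compare retention times at every candidate mass, including +31.990 and +47.985 Da. Suspect any peak that displaces another of equal mass when iron is added. Check which one matches the metabolite accumulating in your strain blocked at the next step.
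7. Scale up the condition that preserves that compound. The evidence implicating free iron in these assays is thin, so expose a portion to Fe(II) and ascorbate without protein and see whether the isomer forms.
8. Collect NMR data and support the O–O bond by hydrogenolysis over palladium on carbon. Expect +2.016 Da, although the diol may rearrange or you may get an intractable mixture.

Should the unsupplemented enzyme be inactive, load it with iron and desalt, or titrate iron to about one equivalent. Judge the level by which product forms rather than by how much precursor disappears. If both tubes give the same products, you can supplement normally.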